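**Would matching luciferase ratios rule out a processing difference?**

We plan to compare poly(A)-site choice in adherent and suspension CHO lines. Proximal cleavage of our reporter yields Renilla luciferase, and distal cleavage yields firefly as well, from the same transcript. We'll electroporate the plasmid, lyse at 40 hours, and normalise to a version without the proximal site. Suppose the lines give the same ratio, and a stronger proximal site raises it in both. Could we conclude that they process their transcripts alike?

**Best answer**

Most people will ask about unequal electroporation efficiency, but both enzymes come from one construct, so the number of cells taking it up cancels in the ratio.

I'd look instead at the step from "these cells treat newly delivered DNA alike" to "these cells treat their genes alike". A template outside the chromosomes can understate how much two cell backgrounds differ. Chromatin, elongation rate or copy number might be responsible, but none has been shown to be.

At 40 hours, your signal will come essentially from free plasmid. Any masking would push the adherent and suspension values together, and you might discard a real difference. The stronger site only shows that the assay can tell sequences apart within each line.

So no, you couldn't conclude that. Transient poly(A) reporters can pass site-strength and inhibitor tests yet conceal a difference between lines that appears once the same reporter is integrated. The evidence is thin and comes from fluorescent reporters, so for your assay this is a suspicion to test. Put both constructs between piggyBac repeats with a selection marker, co-transfect with transposase, and make three independent pools per construct in each line. Select for about two weeks, confirming that an unselected, no-transposase culture has lost its signal. Then repeat the measurement, and compare it with 3′-end sequencing of both lines, including intronic sites.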